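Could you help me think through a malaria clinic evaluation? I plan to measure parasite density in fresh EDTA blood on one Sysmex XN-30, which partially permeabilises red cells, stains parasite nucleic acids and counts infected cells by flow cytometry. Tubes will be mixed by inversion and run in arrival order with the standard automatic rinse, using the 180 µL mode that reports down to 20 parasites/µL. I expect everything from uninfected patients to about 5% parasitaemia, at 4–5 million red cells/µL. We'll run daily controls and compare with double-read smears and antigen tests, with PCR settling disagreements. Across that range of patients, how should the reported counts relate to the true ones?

Suppose the evaluation ends with unexplained false positives despite acceptable daily controls. Those controls check calibration and background at one moment, but do not show what remains in the fluid path after a heavily infected patient. Running tubes in arrival order leaves that step untested.

At 5% parasitaemia and 4–5 million red cells/µL, a sample contains 200,000–250,000 infected cells/µL. Carrying over only about 0.01% would reach the reporting limit of 20/µL. Routine haematology rinses are generally specified to keep carryover below roughly 0.5–1%, and although actual performance is often much better, even an illustrative 0.05% would add 100–125/µL. That is negligible for an ordinary blood count but decisive here. The transferred cells are truly infected, so gating cannot reject them, and counting a larger volume does not reduce their concentration. Smears and PCR would expose the disagreement without explaining it, perhaps making it look like poor intrinsic specificity.

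Reported counts should therefore track true counts well at moderate and high densities, with more counting scatter near the limit. However, negative or scanty samples run immediately after very heavy infections are likely to read too high, including false positives of roughly tens to low hundreds per microlitre. The exact size needs measuring on this instrument by running a heavy positive followed by three aliquots of uninfected blood. Run order should be recorded, blanks run after high counts until background clears, and any low positive following a high sample repeated after cleaning.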